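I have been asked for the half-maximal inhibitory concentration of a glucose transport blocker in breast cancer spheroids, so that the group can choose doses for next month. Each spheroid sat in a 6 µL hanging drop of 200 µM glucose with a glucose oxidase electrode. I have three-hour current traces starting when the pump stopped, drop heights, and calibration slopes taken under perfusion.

The natural first move is to divide current by slope and plot glucose loss against dose. But the electrode senses hydrogen peroxide, which can linger in a still drop and hold the current up as glucose disappears. I could underestimate uptake and distort the whole dose curve.

Some rigs barely suffer, so I first need matching runs with enzyme-free, hydrogel-coated electrodes and spheroid-free drops. If enzyme-free current is small and the blanks read correctly after allowing for evaporation, the slopes will do.

Otherwise, I will measure peroxide clearance, kP, by stopping flow on peroxide alone. I will multiply background-subtracted current by the fraction of volume remaining and fit a·exp(−kP·t) + c·exp(−kt). The tissue's rate constant is kS = k − kE. For a thin coating, the enzyme's share is kE ≈ S/(F·V0), using calibration slope S, Faraday's constant F, and starting volume V0. Then I can plot kS against dose.

This model lacks independent validation, so I will assay harvested drops before recommending doses.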